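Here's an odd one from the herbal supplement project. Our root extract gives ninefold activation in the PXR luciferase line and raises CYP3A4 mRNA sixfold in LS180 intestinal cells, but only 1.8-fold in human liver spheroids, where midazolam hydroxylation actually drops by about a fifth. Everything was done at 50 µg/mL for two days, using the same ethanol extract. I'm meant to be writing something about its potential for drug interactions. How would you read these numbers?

My best reading is that the extract both induces and inhibits CYP3A4. PXR activation raises the mRNA, while the same or another constituent inhibits the enzyme. The weaker spheroid induction could reflect hepatic clearance of the inducer, higher basal expression or poorer penetration. Mild toxicity is the other main candidate, and a 20% drop may be within assay variation.

Check the replicates, then repeat at about 2 to 100 µg/mL with matched ethanol, an ATP viability measurement and 10 µM rifampicin. A weak rifampicin response would implicate the spheroids themselves. The quickest inhibition test is midazolam hydroxylation in liver microsomes after a 30-minute extract preincubation with and without NADPH. Similar inhibition in both suggests a reversible effect, while more with NADPH suggests inactivation.

For now, I'd write: "The extract activates PXR and induces CYP3A4 mRNA in vitro, while slightly reduced activity in liver spheroids suggests concurrent inhibition. Interactions with CYP3A4 substrates are possible, but their direction and clinical magnitude are unknown."

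Don't take the modest liver response as reassurance about oral drugs. A 500 mg dose in 250 mL gives a nominal gut concentration 40 times what you tested. St John's wort also inhibits CYP3A4 in vitro, yet induces it with repeated use, and settling the net effect would take a clinical midazolam study.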